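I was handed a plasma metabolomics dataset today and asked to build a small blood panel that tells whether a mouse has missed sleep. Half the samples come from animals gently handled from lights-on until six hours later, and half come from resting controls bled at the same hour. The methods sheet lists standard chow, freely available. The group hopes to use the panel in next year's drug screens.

Before fitting anything, I need to know what else separates these labels. Mice handled through those hours can end up about 5% lighter even with food present. I could easily build a fasting detector, and cross-validation would not expose it, because the held-out mice would share the problem. Any drug that curbs appetite might then score as sleep loss.

I can't assume that happened here. Results are inconsistent between labs, and eating can stay unchanged or more than double. I'll ask for spillage-corrected intake and each animal's final weight against its mean at that clock time on two baseline days. If nobody recorded these, we need a pilot.

If they lost weight, pair-fed controls won't settle it. I'll request plasma from undisturbed mice fasted to a similar loss, with sleep confirmed, taken at the same hour before refeeding. Supplemented deprived mice with diet-matched sleepers would also help, provided their weight holds.

If they ate extra, I'll request matched intake or no food for either group, and I'll still look for weight loss.

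I'll build the panel from metabolites that survive those comparisons.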